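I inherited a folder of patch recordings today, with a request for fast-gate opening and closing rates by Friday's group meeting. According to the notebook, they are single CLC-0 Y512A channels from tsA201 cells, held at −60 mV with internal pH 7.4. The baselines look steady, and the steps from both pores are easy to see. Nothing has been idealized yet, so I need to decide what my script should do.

The opening rate is openings divided by closed pore-time, so I need to know what counts as closed. I can't trust Y512A to hold the slow gate open, and should expect about one closure per second. Snipping gaps by hand would miss some under 200 ms, padding my denominator. The closing rate would look fine and give me no warning.

I'll look over a 5 Hz filtered version first, then assign levels at 100 Hz. The early slope of the zero-current survival curve on semilog axes will give me τ₀. Anything at zero current for over 5τ₀, presumably around 50 ms, gets thrown out completely, including the steps in and out.

With the surviving level times T and transition counts N, I'll take α = (N₀₁ + N₁₂)/(2T₀ + T₁) for opening and β = (N₂₁ + N₁₀)/(2T₂ + T₁) for closing.

Five is only a customary multiplier, so I'll loop over four to ten and log the time lost. If N₁₂/T₁ stays above α, I'll need a model with inactivated states. On Friday I'll also suggest C212S for future recordings.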